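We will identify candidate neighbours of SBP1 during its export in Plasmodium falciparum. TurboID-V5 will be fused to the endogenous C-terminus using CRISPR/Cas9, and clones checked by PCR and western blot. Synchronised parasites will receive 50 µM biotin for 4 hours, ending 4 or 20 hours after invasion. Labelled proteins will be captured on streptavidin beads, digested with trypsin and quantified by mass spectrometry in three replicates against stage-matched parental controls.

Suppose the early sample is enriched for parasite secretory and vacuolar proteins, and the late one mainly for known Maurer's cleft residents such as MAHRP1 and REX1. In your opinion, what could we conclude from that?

TurboID labels proteins within roughly ten nanometres, so each list reports where the fusion has been during labelling. An added enzyme could obstruct export, but a trapped fusion would keep labelling mainly secretory or vacuolar proteins at 20 hours. It might catch some cleft proteins in transit, but they would hardly dominate. A late list led by residents such as MAHRP1 and REX1 therefore indicates that the fusion reaches the clefts. Stage-matched parental controls account for background capture.

We can conclude that SBP1's surroundings shift from the secretory pathway and vacuole to Maurer's clefts. The enriched proteins are credible candidate neighbours at each stage, though not necessarily direct binding partners.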